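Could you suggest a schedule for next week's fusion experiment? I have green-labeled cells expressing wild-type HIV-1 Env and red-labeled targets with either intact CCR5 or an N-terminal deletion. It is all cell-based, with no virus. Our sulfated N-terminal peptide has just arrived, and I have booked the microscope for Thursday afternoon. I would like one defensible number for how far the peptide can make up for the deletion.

Most people would mix everything at 37°C and count fused cells, but that can understate rescue severalfold. Although the peptide binds quickly, the deleted receptor seems to need hours to engage afterward, and Env probably inactivates in the meantime. A pause at a temperature that blocks fusion gives assembly time, provided the peptide is there for the entire pause. Cells waiting without it make no progress on the slow step.

1. Before Thursday, find the warmest temperature at which each target fails to fuse, testing the deletion with peptide present. Expect around 27°C for the deletion and 18°C for intact CCR5. Avoid using 18°C for both, since the deletion engages poorly there.
2. Add 200 μM peptide at the moment effectors meet targets. Set up deletion wells without peptide too.
3. Keep the deletion wells at about 27°C for two hours, and the intact wells at their own arrest temperature.
4. Just before warming, give control wells a saturating gp41 fusion inhibitor. They should end up with essentially no dye mixing if the arrest held.
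5. Move everything to 37°C for two hours, leaving the peptide in, and image.
6. Compute F = fused cells / (fused cells + unfused targets touching an effector). Your number is 100 × [F(deletion with peptide) − F(deletion alone)] / F(intact).

The timing advice rests on a single wild-type Env, so check it with some wells mixed directly at 37°C and others given peptide only near the end of the pause. The gain will be smaller if your Env already uses the peptide well. Try longer pauses until rescue levels off before you call it maximal.

Match surface CCR5 between the lines or report the difference, as even twofold can strongly affect assembly. Present the final figure as what the peptide can restore under favorable conditions, since it does not measure efficiency at body temperature.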